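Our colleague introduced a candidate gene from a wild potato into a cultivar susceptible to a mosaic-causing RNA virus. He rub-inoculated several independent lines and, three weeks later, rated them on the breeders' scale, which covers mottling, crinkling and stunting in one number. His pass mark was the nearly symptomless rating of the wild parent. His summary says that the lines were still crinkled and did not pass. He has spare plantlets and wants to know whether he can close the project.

He should keep it open, because his rating cannot distinguish an inactive gene from one that gives part of the wild parent's protection. A plant could carry a tenth as much virus and lose its mottling, yet fail on crinkling alone. The essential changes are to rate symptoms individually and to measure improvement over the susceptible cultivar.

1. Consult the original cross. If progeny homozygous for the locus were less healthy than the wild parent, expect incomplete protection. Intermediate heterozygotes suggest a dosage effect.
2. Grow about ten plants per line for inoculation, enough to reveal large effects. Include empty-vector controls and mocks of every line.
3. With labels hidden, rate mottling, crinkling and stunting in separate columns against those mocks. For leaf symptoms, 1 means absent, 2 faint, 3 clear on two or more leaves, 4 widespread and 5 severe throughout. Grade stunting from absent to severe too. Take neither totals nor maxima.
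4. Rate early, midway and late, following disease progress in the controls, since differences can fade.
5. Compare each line with the controls using a Mann–Whitney test for each symptom, and correct for the number of tests.
6. Measure viral RNA in young leaves by RT-qPCR. Divide control load by line load to get the fold reduction.
7. Repeat, naming the informative symptom in advance. Report resistance if independent lines again have less virus and at least one reduced symptom. Describe remaining crinkling as incomplete protection. Milder disease without less virus points to tolerance.
8. If nothing improves, verify the splice isoform and that the protein accumulates before rejecting the gene.

The evidence for such a split rests on one gene in another host with another virus, so he must see which potato symptoms actually track load. If they all move together, the breeders' scale remains useful.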